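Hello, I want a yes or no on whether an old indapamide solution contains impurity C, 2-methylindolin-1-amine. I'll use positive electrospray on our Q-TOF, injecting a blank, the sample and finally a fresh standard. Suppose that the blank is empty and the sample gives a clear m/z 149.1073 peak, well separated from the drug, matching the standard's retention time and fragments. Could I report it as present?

Carryover would be most people's question, but your standard runs last and the blank is empty. There is also a fragile analyte meeting an energetic detector, which can shift signal from the original form into altered ones. This amine can appear mostly as [M+H−2H]⁺ at 147.0917, possibly through source oxidation. That is usually the better trace to search, with retention time distinguishing it from the aminoindole degradant.

Such a loss could mislead you if you were claiming absence or an amount. It may well occur here, but it can only weaken the peak you describe, and cannot create it. With that mass, retention time and fragment match, report impurity C as present.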